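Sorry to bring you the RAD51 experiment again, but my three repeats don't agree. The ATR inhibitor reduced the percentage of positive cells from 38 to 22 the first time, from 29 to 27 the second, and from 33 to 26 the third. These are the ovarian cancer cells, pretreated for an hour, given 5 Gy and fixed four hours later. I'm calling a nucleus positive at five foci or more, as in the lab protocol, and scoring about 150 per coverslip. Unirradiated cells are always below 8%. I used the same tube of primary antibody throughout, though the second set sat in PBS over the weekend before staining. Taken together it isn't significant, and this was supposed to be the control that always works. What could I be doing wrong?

Probably very little. All three repeats go the right way, but with 150 nuclei, counting noise alone gives each difference a standard error of about five points. Drops of 16, 2 and 7 fit one modest effect. The weekend in PBS may have contributed, but doesn't justify excluding that run.

Score about 500 nuclei per condition on your existing coverslips, blinded, recording foci per nucleus, and analyze the repeats as pairs.

For the next three runs, keep seeding density constant, stain promptly, and add 10 µM EdU for 30 minutes before irradiation. Score EdU-positive cells, since G1 cells dilute the effect. Keep the inhibitor on until fixation and check that it suppresses phospho-CHK1 Ser345. If it doesn't, replace or titrate it. If it does, try 24 hours of pretreatment, watching for cell cycle changes.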